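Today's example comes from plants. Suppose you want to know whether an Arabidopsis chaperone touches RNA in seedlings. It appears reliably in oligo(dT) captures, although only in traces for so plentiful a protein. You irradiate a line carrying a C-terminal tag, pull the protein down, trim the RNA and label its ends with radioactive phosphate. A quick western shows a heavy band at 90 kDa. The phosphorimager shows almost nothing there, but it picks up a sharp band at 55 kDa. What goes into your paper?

Many of you would write that some other protein came along on the beads. That assumes all copies of the chaperone behave alike. Yet a weak average can come from a few copies that bind well and run somewhere else, and your quick western would never show them.

First, run inputs and immunoprecipitates washed in 1 M NaCl from tagged seedlings with and without UV, untagged seedlings and a known binder.

Second, image the entire membrane, then probe that very membrane for the tag, including long exposures.

Third, and this matters most, compare every radioactive band with every tag band, however wrong its size looks. Both signals should be missing from untagged plants. Label with no match may indeed be a partner's.

Fourth, look at the unirradiated lane. If the tag band needs UV, consider an RNA adduct or crosslinked partner, and titrate the RNase. If it is already there, unlabeled, crosslinked RNA doesn't explain its position. Was it in the seedling, then? You don't know, because proteases work in both lysates. With a fast band like ours, you must exclude cleavage before claiming a subpopulation. See whether it grows as lysate stands, fades with protease inhibitors or vanishes when you tag the other end.

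Fifth, divide each form's background-subtracted radioactivity by its own unsaturated tag signal. Take its cellular share from the input, since beads can enrich it. And don't declare the 90 kDa form inactive, because the kinase may simply reach its RNA poorly.

Sixth, if some treatment improves capture, repeat everything there. The minor form and its label should climb together.

The subpopulation pattern rests on a single protein, so treat it as a possibility to test. A gel also cannot distinguish a modification, an isoform and an SDS-stable complex. For that, follow up with denaturing repurification and mass spectrometry.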